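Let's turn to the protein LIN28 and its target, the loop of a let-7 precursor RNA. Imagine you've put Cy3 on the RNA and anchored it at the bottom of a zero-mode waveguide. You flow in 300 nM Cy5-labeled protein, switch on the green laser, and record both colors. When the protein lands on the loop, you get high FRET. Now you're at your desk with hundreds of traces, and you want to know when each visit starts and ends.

You're probably reaching for FRET efficiency, acceptor over acceptor plus donor. But protein also sticks to the well, and it gives a wandering red signal even with just the green laser. Meanwhile, the aluminum quenches Cy5, so a real visit may read only 0.5 or 0.6. Stray red light at roughly two fifths of your unbound donor level gets you over the halfway mark. False visits appear, and real ones run together. Would a hidden Markov model rescue you? Not a two-state model fed the same ratio.

So ask what a real visit does that stuck protein doesn't. It makes the donor fall. Write this down: M = A × (D − D0)². A is the acceptor, D is the donor, and D0 is that molecule's donor with nothing bound. If the donor hasn't moved, you're multiplying the red signal by almost nothing.

In practice, you start by correcting background and bleed-through. Look for red drifting while green holds still, because that's sticking. If the red baseline is flat, the halfway cutoff is fine.

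Then throw out donor blinks and bleaching, where green drops all the way to background, below the bound level. Watch green itself, since stuck protein props up the total.

Now get D0 from the median of the upper green plateau, separately for every well, and compute M frame by frame. Draw one line per trace and call everything above it bound. Try an eighth to a quarter of the bound level, which is what half a frame of binding works out to, as long as you're clear of the noise. Why per trace? Because doubling the brightness multiplies M by eight.

The evidence here is just example traces from one system, so test it. Lay your calls over your ugliest traces and look for opposite steps at each end. Run a nonbinding loop mutant with the full 300 nM protein, since buffer alone can't show sticking. Vary the concentration, and for simple binding, arrivals should speed up in proportion while visits last just as long. Finally, remember that M needs a steady D0, can miss low-FRET binding, and never gives you a distance.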